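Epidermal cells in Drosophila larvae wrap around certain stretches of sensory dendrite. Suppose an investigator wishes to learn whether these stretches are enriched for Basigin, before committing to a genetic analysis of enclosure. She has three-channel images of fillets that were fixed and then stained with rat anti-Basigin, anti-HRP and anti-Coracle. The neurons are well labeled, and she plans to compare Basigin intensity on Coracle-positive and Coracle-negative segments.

Fluorescence along an enclosed dendrite comes from two closely apposed membranes, one neuronal and one epidermal. Each contributes only if the antibody can bind there. In tissue fixed before staining, rat anti-Basigin labels neurons and neuromuscular junctions but can fail completely in the epidermis. The planned comparison could thus omit the very contribution that distinguishes enclosed segments, while bright neurons make the stain appear successful. The cause is unknown. A detergent change alone does not correct it, and muscle removal has not been shown to help.

The analysis requires new specimens in which antibody binding precedes fixation.

1. Incubate live fillets for 15 minutes at room temperature with the primary, beginning at 1:100 in saline free of detergent.
2. Give three PBS rinses of 3 minutes apiece.
3. Transfer directly to 4% paraformaldehyde and agitate gently for 18 minutes at room temperature.
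4. Wash, permeabilize and block using Tween-20, which this antibody reportedly needs in place of Triton X-100. Begin with 0.3%, as no optimum is established.
5. Counterstain dendrites with anti-HRP and enclosure sites with anti-Coracle.
6. Add secondaries, wash without Triton and mount.

Prepare fixed-first and no-primary controls in parallel, keep microscope settings constant, and titrate against the epidermis. Basigin should outline epidermal cells and overlap Coracle along some dendrites. Only when the outlines are visible should segments be compared. Exclude places where dendrites meet cell borders, since Coracle also marks septate junctions.

Any enrichment refers to surface protein and needs independent confirmation, because the procedure's basis is qualitative and live labeling can cause clustering. GFP protein traps provide one check. Tagged Basigin expressed solely in epidermis also follows dendrites, supporting an epidermal source, and epidermal knockdown would test whether the measured signal has that origin.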